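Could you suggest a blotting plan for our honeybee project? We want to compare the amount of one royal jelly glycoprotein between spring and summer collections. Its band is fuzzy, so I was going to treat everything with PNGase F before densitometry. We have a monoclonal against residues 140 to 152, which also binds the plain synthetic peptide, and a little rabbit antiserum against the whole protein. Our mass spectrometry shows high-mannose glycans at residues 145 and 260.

Test one sample before digesting the collection, because PNGase F could make your protein invisible to the monoclonal. It converts asparagine 145, inside the epitope, into charged aspartate, which your synthetic peptide lacks at that position.

Blot equal untreated, EndoH and PNGase F portions in duplicate, probing one membrane with each antibody. A band seen only with the antiserum indicates lost monoclonal recognition. This failure is sparsely documented, so let the pilot decide. EndoH should trim your high-mannose glycans while preserving the asparagine, so use it for densitometry if the signal holds.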